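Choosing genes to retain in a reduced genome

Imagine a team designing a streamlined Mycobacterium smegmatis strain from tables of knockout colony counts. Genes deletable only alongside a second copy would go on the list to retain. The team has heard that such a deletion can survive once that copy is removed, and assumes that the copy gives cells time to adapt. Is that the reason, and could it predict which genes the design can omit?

Such survival does occur: a pdtaS deletion grows almost normally after its second copy is removed. Why direct deletion can fail is unknown. The copy might assist recovery, but chance, crossover bias or technical faults could also explain it, so adaptation is no basis for prediction.

Removing the copy tests viability regardless. In each deleted strain, try swapping it for a differently marked empty vector, alongside a gene-carrying control. Retain genes for which only the control gives verified swaps. Where yields are similar, list the gene as a candidate for omission.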